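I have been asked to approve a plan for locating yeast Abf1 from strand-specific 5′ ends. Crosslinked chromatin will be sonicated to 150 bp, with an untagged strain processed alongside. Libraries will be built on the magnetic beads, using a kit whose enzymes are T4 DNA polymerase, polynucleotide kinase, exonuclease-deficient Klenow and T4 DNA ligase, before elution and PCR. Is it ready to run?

Nonspecific sticking to beads is the obvious concern, but the untagged strain will reveal it.

What makes me pause is enzyme treatment of captured DNA whose ends will serve as coordinates. Ends stop bracketing a bound protein if fresh internal cuts are made and the detached pieces are sequenced. On-bead Tn5 mixes the strands, probably in this way, and gives poorer resolution than ligation.

But nothing in this kit cuts within a fragment. It polishes the sonication breaks, adds an A and attaches adapters, so forward starts will still lie left of the crosslink and reverse starts right. I'll approve it as written, measure the lobe separation, shift each strand inward by half that distance, and call the summits.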